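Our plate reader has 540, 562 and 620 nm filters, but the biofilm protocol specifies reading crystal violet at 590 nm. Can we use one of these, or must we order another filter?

Use the 562 nm filter; there is no need to order another. Crystal violet has a broad absorption peak around 590 nm and still absorbs strongly at 562 nm, and biofilm assays are routinely read anywhere from 550 to 600 nm. Your values will be somewhat lower, but comparisons between wells remain valid.

The 540 nm filter also works, with less signal, which can help with heavily stained plates. I'd put 620 nm last because it sits on the steep side of the peak, where small spectral shifts matter more.

Keep the filter and solvent the same throughout, subtract stained medium-only blanks, and report the wavelength in your methods. If the protocol uses fixed absorbance cutoffs, recalculate them from your own controls.

On the first run, read a twofold dilution series of crystal violet in your usual solvent and well volume, starting at about 0.002%, to find the linear range. Dilute any samples above it and multiply back.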